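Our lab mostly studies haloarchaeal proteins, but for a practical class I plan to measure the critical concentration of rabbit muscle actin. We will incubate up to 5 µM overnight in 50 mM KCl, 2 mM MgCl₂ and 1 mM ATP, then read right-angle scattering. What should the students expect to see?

You are inferring assembly from an optical consequence, and an indirect signal can miss real activity if it demands something extra. Here the polymer must also scatter enough to clear the background. A haloarchaeal actin in molar KCl can fail that demand, pelleting with ATP yet needing PEG to show any scattering, probably because its filaments are short or unstable.

Your class, though, is using muscle actin in a standard polymerisation buffer, where it forms long filaments that scatter readily. Expect a flat baseline followed by a roughly linear rise, with the break at a few tenths of a micromolar or less. Use the buffer as planned, include several concentrations below the break, subtract blanks and fit the breakpoint.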